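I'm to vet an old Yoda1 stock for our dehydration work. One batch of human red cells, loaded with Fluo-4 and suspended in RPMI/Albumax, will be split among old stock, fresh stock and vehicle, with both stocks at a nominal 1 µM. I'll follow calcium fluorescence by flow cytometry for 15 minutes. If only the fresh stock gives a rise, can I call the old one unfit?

Poor dye loading is the usual objection, but all three tubes share one loading. Fifteen minutes does sound short for declaring failure, since a brief window hides whatever develops slowly. Dehydration is like that: this dose produces it within 30 minutes in saline with 2 mM calcium, yet needs about 6 hours in RPMI/Albumax, so fragility work calls for 6- and 24-hour samples and a saline control.

That trap requires a slow step between stimulus and readout, though. I'm reading calcium entry, which shows within minutes even in this medium and doesn't wait on water loss.

So the conclusion would hold. I'll record a baseline, run the 15 minutes as planned, and replace the old stock if its trace stays with vehicle while the fresh one climbs.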